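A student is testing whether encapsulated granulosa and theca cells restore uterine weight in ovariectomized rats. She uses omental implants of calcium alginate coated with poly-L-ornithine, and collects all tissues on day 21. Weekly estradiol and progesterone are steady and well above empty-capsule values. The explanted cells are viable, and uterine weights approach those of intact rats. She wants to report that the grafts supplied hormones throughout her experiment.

What would a hasty critique get wrong? It would demand strontium capsules to prevent an estradiol decline that falls outside her experiment.

When does that concern apply? From about day 40-60, coated calcium capsules can lose estradiol output despite steady progesterone, possibly through calcification. Findings vary among labs, so anyone running longer implants should check estradiol weekly through day 90.

What should she report? Her experiment ended on day 21, with estradiol measured throughout. She should compare the groups as usual and conclude that the grafts supplied hormones for those three weeks.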